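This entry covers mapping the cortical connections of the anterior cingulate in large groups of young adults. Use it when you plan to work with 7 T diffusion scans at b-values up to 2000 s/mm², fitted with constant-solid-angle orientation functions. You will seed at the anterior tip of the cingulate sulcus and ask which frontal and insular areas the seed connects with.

Streamlines advance by following each voxel's orientation function. In deep frontal white matter, anterior–posterior orientations dominate and block lateral travel, so expect to miss the insular route in about 70% of people.

1. Track normally first. If the insular and ventrolateral prefrontal routes appear reliably, stop, since nothing needs correcting.
2. Otherwise, mask the crossing to keep the change local. In the coronal slice at the sulcus tip, draw a horizontal line from the top of orbitofrontal cortex to the cingulate surface. Raise a square on it, extend that equally forward and backward into a cube, and keep the white matter.
3. Align subjects so that voxels and directions are comparable.
4. Inside the mask, in native space, divide each amplitude by the across-subject standard deviation for that voxel and direction. This strengthens both routes. As precautions, floor near-zero divisors and restore voxel totals.
5. Retrack with identical settings, so that only the weighting differs.
6. Since the added streamlines aren't proven to follow axons, claim only tracer-supported routes and report both versions.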